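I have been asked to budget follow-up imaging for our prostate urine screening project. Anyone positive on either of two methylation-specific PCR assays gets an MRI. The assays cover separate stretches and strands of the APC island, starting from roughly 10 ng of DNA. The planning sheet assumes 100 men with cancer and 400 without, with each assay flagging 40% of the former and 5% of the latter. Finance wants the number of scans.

Treating the assays as duplicates would give 60 scans, probably too few. With scarce, fragmented DNA, they sample different molecules and often flag different men. I should start from independence, U = a + b − ab/N, and keep about 70% of the gain over the better assay, allowing for shared shedding.

For cancers, U is 64, so I forecast 57. False positives also accumulate: U is 39, so 20 becomes 33. I will budget about 90 scans. That 70% is weakly established, so I will check the overlap in pilot urines.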